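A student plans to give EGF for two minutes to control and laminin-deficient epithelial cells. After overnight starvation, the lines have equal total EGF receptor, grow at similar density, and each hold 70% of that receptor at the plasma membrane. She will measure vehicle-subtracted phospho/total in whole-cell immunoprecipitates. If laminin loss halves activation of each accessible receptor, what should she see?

**Working.** One ratio here covers two populations, of which only one encounters ligand. Merged signals can erase real effects, as when a neuron fires at two opposite points of a stimulus cycle and averaging makes it seem indifferent to the rhythm.

For a comparable cancellation between genotypes, the accessible share must differ. This happens in myotubes lacking collagen Q, where a smaller surface pool of MuSK masks greater phosphorylation per surface receptor. The student's lines, however, both start with 70% exposed. Internal receptor dilutes both signals by the same factor, which drops out of the comparison.

If activation per accessible receptor is a in controls, the relative signal is (0.7 × 0.5a)/(0.7 × a), or 0.5. She should expect half the control value, run the assay as planned, and read the fall in phospho/total directly as the fall in activation.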